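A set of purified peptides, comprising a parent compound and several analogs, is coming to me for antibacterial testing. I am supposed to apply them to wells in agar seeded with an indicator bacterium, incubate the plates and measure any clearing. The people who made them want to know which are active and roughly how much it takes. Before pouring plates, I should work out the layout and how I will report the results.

The choice of doses matters most. Heavy loading feels safe, but at least one cyclic peptide antibiotic gives a clear zone at a low dose and none at ten times its best dose. The cause is unknown. The effect is established for just one compound against one strain of Lysinibacillus sphaericus, so I cannot predict whether mine will show it. A lone small dose could miss activity too, simply by being insufficient. I need several orders of magnitude.

First, I will dilute a single stock of each peptide to give 0.05, 0.5, 5, 50 and 100 µg per well. Each 7 mm well gets 50 µL of methanol solution, with triplicates and a methanol-only control. I will keep the volume fixed and write down both concentration and mass, because nobody has established which controls the loss.

Next, I will look for any lower dose that outperforms a higher one. If I find one, I will fill in intermediate doses until I have located both ends of the active range. I will also put the blank high doses on the same plate as an active dilution of that stock, so that neither dead material nor an insensitive lawn can explain them.

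Once I have found the parent's best dose in my own system, I can use it for a first comparison of the analogs. Any analog that is blank there still needs the full series, although it may well prove inactive throughout.

Finally, each series will determine its own report. Rising or level zones get standard analysis within the tested range. Declining zones get a lowest active, a best and a highest active dose, with no rising or saturating curve forced across the decline. An entirely blank series gets "no activity at these doses in this assay." I will call nothing inactive from the high doses alone.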